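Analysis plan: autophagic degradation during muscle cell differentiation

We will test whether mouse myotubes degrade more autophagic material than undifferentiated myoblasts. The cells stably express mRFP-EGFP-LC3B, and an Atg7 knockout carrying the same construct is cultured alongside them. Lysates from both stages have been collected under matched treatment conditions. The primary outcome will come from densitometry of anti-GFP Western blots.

The cleavage product will be identified before the stages are compared. We will not default to free GFP, because a tandem tag can survive as one piece after its partner protein is removed. In NH4Cl-treated Dictyostelium, that piece can be the only detectable product, so a 27 kDa readout would miss real differences. Whether our mouse cells behave this way is unknown.

Membranes will span 20–100 kDa, and expected masses will be calculated with linkers. Reactivity with GFP, RFP and LC3 antibodies will define full-length reporter, at roughly 70 kDa. Reactivity with GFP and RFP alone will define the linked fluorophores, at roughly 54 kDa. Free GFP will be sought near 27 kDa.

A fragment will qualify as product only if it is reduced in the Atg7 knockout. The outcome will be P / (P + F), where P is the summed anti-GFP signal of qualifying fragments and F is full-length signal, each corrected for background. We will report it as a comparative index. If neither fragment qualifies, we will not infer degradation from these blots.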